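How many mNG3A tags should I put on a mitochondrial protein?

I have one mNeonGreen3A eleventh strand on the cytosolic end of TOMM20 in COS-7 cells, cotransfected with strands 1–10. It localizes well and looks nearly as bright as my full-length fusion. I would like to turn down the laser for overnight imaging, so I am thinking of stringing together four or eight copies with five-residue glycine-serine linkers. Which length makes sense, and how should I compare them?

Best answer: Start with four, but edit the strand before repeating it. With native mNeonGreen3A, going from one copy to four buys very little, even with linkers and surplus partner. The copies probably bind each other and become unavailable to strands 1–10. That explanation comes from a moderately confident structure prediction, so test several designs.

First, model the array by itself and look for hydrophobic contacts, then see which residues the finished barrel needs. Here the last three residues, an aspartate and two methionines, matter little to the fold, while the methionines join the predicted cluster.

The key step is to remove those three from every repeat, leaving positions 1–13. Make versions with one or two aspartates added to each end that you trimmed, so that neighbors may repel. Try both with tyrosine in place of phenylalanine 12 as well. Leave your linkers alone.

Keep the arrays attached to a folded protein, as free arrays are dim. H2B or a trimmed SUMO domain works for screening. If the vendor rejects the repeats, double a smaller block by successive BglII/BamHI ligations, placing the glycine-serine junction within a linker.

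Next, compare the variants as arrays, with the native array alongside. Your own single tag shows how good a strand can look despite being a poor repeat. Express a reference color from the tag transcript and another marker with strands 1–10. Use four times as much large-fragment plasmid as tag plasmid, and equalize total DNA.

Gate on that marker and take the median green/reference ratio as B. Calculate the gain as B(4)/B(1), using each variant's own single tag. A successful design should give around double. Compare with intact mNeonGreen3A too, because damaging the single tag makes the gain look better.

Finally, confirm the winner on TOMM20, check that its emission spectrum has not shifted, and search the brightest cells for aggregates. Repeat those checks if you go to eight, and do not assume these edits transfer to other colors.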